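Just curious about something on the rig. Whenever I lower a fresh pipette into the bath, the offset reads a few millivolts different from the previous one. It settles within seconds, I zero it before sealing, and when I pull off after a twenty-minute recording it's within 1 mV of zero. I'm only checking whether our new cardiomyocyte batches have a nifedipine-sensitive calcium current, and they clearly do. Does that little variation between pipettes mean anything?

No, that's normal. A few millivolts between pipettes comes from small differences in tip and junction potentials, and from the silver chloride wire settling into each fresh fill. Zeroing before you seal takes care of it, and finishing within 1 mV after twenty minutes shows that your electrodes are stable. It has no bearing on whether the cells have a nifedipine-sensitive current, so carry on as you are.

If the offset ever reaches tens of millivolts, won't settle, or drifts by more than about 3 to 5 mV during a recording, rechloride the wire and check the bath ground.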